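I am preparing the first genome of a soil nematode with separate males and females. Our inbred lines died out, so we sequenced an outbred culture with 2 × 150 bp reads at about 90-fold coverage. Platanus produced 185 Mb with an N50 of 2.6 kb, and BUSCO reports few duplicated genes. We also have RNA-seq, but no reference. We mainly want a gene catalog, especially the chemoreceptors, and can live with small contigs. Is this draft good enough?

Do not accept it yet. A heterozygous assembly this fragmented can be roughly 50% oversized and still incomplete. BUSCO may overlook that, because broken extra copies score as fragmented or missing. Step 3 below matters most.

1. Estimate haploid size and heterozygosity from the k-mer spectrum of your raw reads. This plan suits heterozygosity of about 1% or higher.

2. Rerun Platanus with several settings, including k-mer steps of 1, 2, and 3. Even assemblers built for heterozygosity can fail between neighboring values. Total each run at 200 bp and 1 kb cutoffs, and be suspicious of a steep drop. Filtering cannot restore lost sequence.

3. Map the reads to each run, remove duplicates, call variants, and divide SNPs by sequence length. An oversized assembly with too little heterozygosity is expanded, because reads align to their own allele and the variants vanish. Keep a contiguous run that agrees with both k-mer estimates.

4. Should a trusted assembly become available, align to it and calculate the expanded fraction, [A − R(1 − m)]/A. Here A is your assembly's length, R is the reference length, and m is the fraction of reference missing.

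5. Count predicted genes with neither RNA-seq nor protein support. Expect shattered runs to have several times more.

6. Compare chemoreceptor regions with their counterparts in your best run, matching at 98% identity and counting each reference base once. Relax to about 80% to find collapsed paralogs. Longer, shallower, less heterozygous regions suggest expansion, and the reverse suggests collapse. Shallower but more heterozygous regions may contain both, so examine their repeats.

7. Test functional enrichment between runs, using a common 1 kb cutoff and false-discovery correction. The reads are identical, so anything significant is technical, even between contiguous drafts.

The evidence behind these rough sizes is limited. Your own reruns will show which settings fail.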